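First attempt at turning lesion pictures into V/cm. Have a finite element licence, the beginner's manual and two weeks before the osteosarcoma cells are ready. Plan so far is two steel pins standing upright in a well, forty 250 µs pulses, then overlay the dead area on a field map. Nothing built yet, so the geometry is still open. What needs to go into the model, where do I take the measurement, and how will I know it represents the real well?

Build a 2D, stationary electric currents model, which is quite manageable in two weeks. It holds if the pins are vertical and span the whole liquid depth, so make a rigid holder that rests their flat ends on the bottom. Raised or tapered tips need 3D.

I'd start with stainless pins, a 0.5 mm anode and a 1.2 mm cathode, 2.2 mm apart centre to centre, in a 12-well plate with 2 mm of medium. Trains of 250 µs pulses can coat a thin cathode with bubbles that distort the field, and widening it reduces bubbling by lowering its surface field. This may not hold in every setup, so watch for gas during your strongest train.

Draw the well as a circle with two holes. Set the thin pin to your voltage, ground the other and insulate the wall. Enter your medium's conductivity, typically about 1.5 S/m, and leave out the cells. Refine the mesh until the field where you'll measure changes by under 1%. This geometry should give about 590 V/cm midway between the pin centres per 100 V applied, and the map scales with voltage.

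Measure from the anode centre to the dead zone's edge, at right angles to the pin pair, and read the field there. Avoid the cathode, where cells may peel off. Pilot 200, 300 and 400 V at 1 Hz, aiming for an edge 0.3 to 1 mm from the anode. Stain with calcein and propidium iodide at a fixed time between two and four hours, since detachment and regrowth can later shrink the lesion and inflate the threshold. Cell lines differ, so check a parallel plate at 24 hours for delayed death. Include a sham with the pins inserted.

Before the cells arrive, pulse medium alone and record current and voltage at the pins. Expect roughly 180 ohms, with agreement within 10 to 15% being reassuring. If it's further off, check depth, conductivity and spacing. Compare the first and last pulses too, since current rises about 2% per degree of warming. If it climbs more than a few percent, slow the train.

The best final check is that the lesion outline follows one field contour, and that two voltages give different lesion sizes but the same threshold. If they don't, look for tilted pins, bubbles or heating before elaborating the model.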